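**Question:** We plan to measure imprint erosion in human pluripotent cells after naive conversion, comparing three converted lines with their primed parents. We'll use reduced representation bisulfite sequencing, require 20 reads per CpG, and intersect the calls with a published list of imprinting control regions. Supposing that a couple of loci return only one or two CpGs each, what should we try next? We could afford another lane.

**Best answer:** Your counts come after a yes-or-no filter whose limits someone else drew. Such filters drop real cases that sit just beyond the line, and the output makes them look as though they never existed. Immunologists meet this when they demand 50% inhibition from an antibody: one that levels off lower on many viral strains is scored as inactive against them, despite real activity.

Your line is the interval edge. This sequencing method covers patches, and a deeply read patch may lie just next door. You could then understate erosion, and pay for more reads that would be discarded too.

In mouse data, catalogued boundaries can split or shorten the real differentially methylated region enough to exclude almost all its signal. The evidence is limited, and your human list may be fine, but look before blaming coverage. Return to the unfiltered calls and plot all covered CpGs, including gaps between intervals and 1–2 kb on either side. Where an adjoining run is about half methylated in the parents and severely depleted across converted lines, merge or extend to its last CpG, provided that its methylation in the parents proves allele-specific, since naive conversion also demethylates nonimprinted DNA. Rescore every sample on those boundaries and report both versions. Call a locus unassessable only after its gaps and flanks also come up empty.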